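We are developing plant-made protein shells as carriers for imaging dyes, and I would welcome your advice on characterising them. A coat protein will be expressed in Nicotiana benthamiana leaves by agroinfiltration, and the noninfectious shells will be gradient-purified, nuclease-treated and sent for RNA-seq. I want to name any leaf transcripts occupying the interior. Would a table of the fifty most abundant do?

Such a table would describe the fraction, which may include RNA outside your shells. Reovirus preparations from mouse cells have this problem: even a capsid-free version of the banded, nuclease-digested sample produces host reads. Find out whether leaves do too.

Infiltrate matched plants with empty vector, harvest the same leaf mass on the same day, and repeat every purification step. Collect the same volume at the density where shells would sit. Sequence several independent pairs.

Discard sparsely covered genes and rank the others by enrichment over the empty-vector fraction. I would begin by requiring an eightfold difference and an adjusted p below 0.01, then retest the hits by RT-qPCR, volume for volume. Total leaf RNA from both groups will reveal transcripts that merely increase when coat protein is made. Shells that sample RNA broadly may produce few hits, so a short list does not mean they are empty, and ribosomal reads need direct evidence of enclosure.

Add the empty-vector plants to your next batch and replace the top fifty with the enrichment table.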